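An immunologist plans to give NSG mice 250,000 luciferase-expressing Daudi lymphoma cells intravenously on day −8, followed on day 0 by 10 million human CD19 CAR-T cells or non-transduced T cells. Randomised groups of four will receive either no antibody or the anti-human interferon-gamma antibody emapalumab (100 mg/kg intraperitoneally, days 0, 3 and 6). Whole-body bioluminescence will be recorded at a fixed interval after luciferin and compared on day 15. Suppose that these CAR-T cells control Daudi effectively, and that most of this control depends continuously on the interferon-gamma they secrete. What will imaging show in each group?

Your last dose comes nine days before imaging, so I would check whether blockade lasts. Each injection gives a 20 g mouse about 2 mg of antibody, producing plasma levels of very roughly 1 mg/ml. Human IgG can clear quickly in NSG mice, but even a two-day half-life would leave around 40 µg/ml, or a few hundred nanomolar, on day 15.

Saturation is also unlikely. The three doses supply roughly 80 nmol of binding sites, enough for around a milligram of interferon-gamma, far beyond plausible secretion. Cytokine concentrations will be higher at cell contacts, but this excess should neutralise most of what spreads through the tumour. Any late recovery of signalling would also have to undo the growth already accumulated.

On your assumptions, both non-transduced groups should show high, disseminated bioluminescence, with little effect of emapalumab. CAR-T cells without antibody should give the lowest signal, possibly near background. CAR-T cells with emapalumab should give a much higher signal, moving towards the non-transduced controls but probably remaining below them, because some interferon-independent killing persists. The schedule should reveal that loss of control on day 15.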